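On day three, electrical resistance across a mouse stem-cell model of the brain's barrier is under half its eventual value. Many human models have already peaked by then. The mouse layer tightens by about day seven, for reasons unknown, so an early test condemns it unfairly.

I also read about leaves engineered to make the plastic PHB. Harvested when a fluorescent marker would peak, they seem to make none. With another gene delivery and a thirteen-day harvest, polymer is measurable, probably partly through slow accumulation. Both verdicts depend on an appointment made for something quicker.

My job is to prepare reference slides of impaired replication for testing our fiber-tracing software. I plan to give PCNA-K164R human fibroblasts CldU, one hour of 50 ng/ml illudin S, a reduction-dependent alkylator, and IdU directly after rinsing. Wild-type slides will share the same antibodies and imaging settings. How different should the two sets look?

I am collecting as soon as exposure ends, although the agent needs converting first. A response caught near its beginning looks negligible, however large it will become. Track shortening is my resistance or polymer, and the IdU pulse is my premature harvest. I expect only a slight difference, and might blame the software for missing a defect that the slides barely contain.

Illudin S's effect keeps building after washout, probably through delayed adduct formation. Unlike the leaves, my cells need no second dose. I'll label with 25 µM CldU for 30 minutes, treat, then leave three hours in plain medium before 30 minutes of 250 µM IdU. The wait takes priority over touching tracks, so I'll have the software measure each color separately.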